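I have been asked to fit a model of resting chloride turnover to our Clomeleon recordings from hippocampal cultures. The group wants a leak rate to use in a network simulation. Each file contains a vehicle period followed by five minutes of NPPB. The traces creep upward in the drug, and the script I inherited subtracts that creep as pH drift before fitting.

The creep starts with NPPB, and nobody recorded voltage. If the blocker depolarizes these neurons, chloride can enter through unblocked pathways, so the script may be erasing the flux I need.

Before fitting, I'll request NPPB runs with gluconate replacing all but 8 mM bath chloride, plus current-clamp recordings. Persistence would suggest pH or optics. If the creep disappears and the drug depolarizes, I'll retain it and let the model's passive target follow [Cl]out × 10^(Vm/59), with Vm in millivolts at room temperature. That link stays provisional until tested at fixed voltage.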